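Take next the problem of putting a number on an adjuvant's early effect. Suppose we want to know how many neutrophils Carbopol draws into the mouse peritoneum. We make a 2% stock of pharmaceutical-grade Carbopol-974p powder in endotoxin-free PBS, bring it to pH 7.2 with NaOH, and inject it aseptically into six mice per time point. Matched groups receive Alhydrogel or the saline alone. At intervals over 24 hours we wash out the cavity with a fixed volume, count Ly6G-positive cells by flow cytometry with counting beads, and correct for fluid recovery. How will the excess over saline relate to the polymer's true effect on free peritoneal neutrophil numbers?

The excess over saline will be a good estimate of the polymer's true effect at each time point, within the scatter expected from six mice. The saline group captures the response to the needle and the fluid, Ly6G identifies the neutrophils, the beads turn flow events into absolute numbers, and the recovery correction allows for wash left in the cavity.

We might wonder whether endotoxin in the powder is doing some of the recruiting, since the saline control would not subtract it. For that to matter, the contamination would have to provoke an influx comparable to that from the polymer, which is itself an inflammatory material given in roughly milligram amounts. But Carbopol is synthetic, with no bacterial production step, and we are using pharmaceutical-grade powder, endotoxin-free buffer and aseptic technique. Any remaining trace should contribute little beside the response to the gel.

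We can therefore subtract the saline mean at each time, attach a confidence interval, and read the resulting curve as Carbopol's effect on free peritoneal neutrophils, with Alhydrogel as our benchmark.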